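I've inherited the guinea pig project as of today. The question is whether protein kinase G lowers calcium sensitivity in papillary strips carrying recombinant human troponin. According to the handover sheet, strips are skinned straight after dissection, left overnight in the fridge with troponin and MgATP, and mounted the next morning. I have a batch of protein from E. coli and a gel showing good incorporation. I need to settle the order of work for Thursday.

Above all, I must put a lambda phosphatase treatment between the exchange and the first force curve. The protein goes in unphosphorylated, but fresh strips probably keep kinases that can use the ATP even in the fridge. If troponin I reaches roughly one phosphate per molecule by morning, PKG could look ineffective simply because its work is partly done. Treating on Wednesday would give the phosphate all night to return.

Once a strip is mounted, I'll rinse it three times in rigor buffer, then three times in EGTA-free rigor buffer with 1 mM MnCl₂, since the enzyme needs free manganese. It then gets 3,000 units/mL in that buffer for an hour at room temperature. After three ten-minute rinses in relaxing solution, I'll set sarcomere length and measure immediately. Each strip will be its own reference, because the treatment alters mechanics and dephosphorylates other proteins too.

I'm extrapolating from sparse rat evidence, so I'll run Phos-tag blots on fresh, exchanged and treated strips, plus a time-matched strip without PKG. I want under 0.1 mol Pi/mol. If exchange alone achieves that, I can drop the treatment.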